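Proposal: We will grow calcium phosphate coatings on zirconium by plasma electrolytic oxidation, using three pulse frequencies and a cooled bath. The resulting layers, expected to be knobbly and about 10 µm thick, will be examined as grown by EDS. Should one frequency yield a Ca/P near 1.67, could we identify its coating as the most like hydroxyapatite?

Review: This infers composition from an irregular and possibly stratified surface. Quantification treats the sampled region as level and well mixed, so departures from either condition can pass for chemical differences.

Your knobs could intercept phosphorus X-rays or bear calcium-rich deposits, making a calcium-deficient coating look ideal. These mechanisms remain conjectural, and for zirconium the bias itself is only a suspicion.

On rough anodized titanium, however, face-on ratios can be about 0.5 above those from sections, which appear to agree better with diffraction. Check for that gap at all three frequencies. After thin-film diffraction and surface EDS, polish perpendicular sections and run at least three line scans each, averaging the outermost 2 µm. Fit the overlapping zirconium and phosphorus peaks carefully in both views. If the rankings differ, favor the one that diffraction supports.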